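When does changing a method remove its artifact? Fly geneticists switch on genes using constructs built around a regulatory DNA fragment. The fragment itself can disturb behaviour, for unknown reasons. Changing the construct's activator protein and chromosomal position leaves the disturbance, because every version keeps the fragment.

Physiologists likewise move a light detector farther from its source to read oxygen deeper in muscle. The light still traverses fat, which probably blunts the measured change at either spacing. Both alterations leave the vulnerable part in place.

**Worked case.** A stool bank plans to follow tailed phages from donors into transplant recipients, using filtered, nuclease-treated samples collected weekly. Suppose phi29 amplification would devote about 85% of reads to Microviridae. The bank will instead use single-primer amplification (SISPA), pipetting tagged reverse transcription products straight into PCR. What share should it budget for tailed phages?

A conspicuous component has been replaced, but an error survives if its source is retained. Here phi29 corresponds to the activator or the spacing, and random priming to the fragment or the fat. Reverse transcriptase can copy DNA, and may prefer single-stranded Microviridae because the duplex genomes of tailed phages stay closed to primers. A bank counting on many more tailed-phage reads could sequence too shallowly and miss transfers.

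The analogy cannot supply a number, but in practice this SISPA needs no second-strand step to recover Microviridae, and can match or exceed phi29's share. Budget provisionally for 15% tailed phages at best, and possibly just a few percent. Because findings vary between laboratories, first run both workflows on a few identical extracts containing known single- and double-stranded spike-ins, and set the depth from that pilot.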